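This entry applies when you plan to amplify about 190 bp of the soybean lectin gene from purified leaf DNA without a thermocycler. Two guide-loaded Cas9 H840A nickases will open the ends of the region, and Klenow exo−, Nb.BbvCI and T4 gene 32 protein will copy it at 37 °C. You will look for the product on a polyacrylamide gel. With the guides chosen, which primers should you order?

1. Begin each primer with a 5′ tail carrying the Nb.BbvCI site, followed by a segment complementary to the exposed non-target flap. These provide nicking and initial binding.
2. Continue past the flap into the duplex between the Cas9 sites, because exponential amplification fails if this 3′ overhang is weak or missing.
3. Calculate the melting temperature of the overhang alone, since a good whole-primer value can conceal a weak overhang.
4. Lengthen each overhang until its value exceeds 50 °C, probably at 15–25 bases, and order the pair once both pass.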